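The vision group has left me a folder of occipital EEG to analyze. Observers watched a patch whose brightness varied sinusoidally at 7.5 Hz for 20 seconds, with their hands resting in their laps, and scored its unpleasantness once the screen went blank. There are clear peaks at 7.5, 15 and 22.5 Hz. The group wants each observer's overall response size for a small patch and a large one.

Is there any reason to leave out the upper peaks? There would be if observers had been continuously rating a stimulus near 0.1 Hz. That task can generate harmonics, and I would then remove transients and keep to the fundamental until a no-rating control justified more. Here the flicker is fast, and nobody moves or reports along with it. A judgment given afterward cannot supply activity locked to 7.5 Hz, so ordinary harmonic summation is appropriate.

I will reject trials with artifacts and discard the first two seconds to avoid the onset response, leaving 135 complete cycles. For each observer and patch size, I will average the phase-aligned trials and compute the amplitude spectrum at a fixed occipital cluster. From each of the three peaks I will subtract the mean of ten surrounding bins, five per side, omitting the nearest bin on either side. Then I will add the three corrected amplitudes.

Using the same frequencies throughout gives me two totals per observer, ready for a paired comparison.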